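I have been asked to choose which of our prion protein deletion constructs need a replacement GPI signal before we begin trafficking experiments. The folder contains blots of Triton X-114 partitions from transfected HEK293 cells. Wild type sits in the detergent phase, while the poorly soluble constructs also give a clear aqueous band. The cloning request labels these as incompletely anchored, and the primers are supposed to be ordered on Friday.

Those signals may be fine. Aggregates can stay aqueous despite carrying anchors, probably by burying the lipid. Before ordering anything, I will denature whole lysate in 3 M guanidine, then dilute and partition it. The remaining 0.5 M or so can still prevent cleavage by phosphatidylinositol-specific phospholipase C (PIPLC), so I will discard the aqueous layer and dilute the detergent layer twelvefold before digesting and repartitioning. Enzyme-dependent loss from detergent would establish anchoring, though not its completeness. These conditions are little tested, so an endogenous anchored protein must shift too.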